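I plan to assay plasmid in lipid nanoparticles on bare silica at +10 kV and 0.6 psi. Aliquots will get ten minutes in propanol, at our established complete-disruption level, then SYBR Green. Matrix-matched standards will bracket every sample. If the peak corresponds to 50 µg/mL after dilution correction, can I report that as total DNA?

Detector drift is covered by your bracketing standards.

Relying on one peak can mislead when a second species travels with the first, much as a slightly clipped histone hides in the intact protein's gel band. At your settings, intact stained particles overlap free plasmid, though not free mRNA. That is why measuring unencapsulated DNA takes suppressed electroosmotic flow and about −10 kV.

But this confusion requires intact particles, and your propanol step leaves none. All the plasmid enters the capillary released, so there is no encapsulated population to share its peak. Keep +10 kV and 0.6 psi, read the area against your standards, and report the 50 µg/mL as total DNA.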